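Surface testing is meant to show whether a coating removes infectious virus, usually by comparison with the uncoated material. Bare steel, however, can greatly lower virus recovery when kept wet, leaving a good coating little to add.

Experiments on detachment need a group whose mental state stays put. A quiet nature film seems suitable, but solitary viewing in a dim room itself induces detachment and narrows the gap between groups. Both baselines were chosen for seeming uneventful, and both act.

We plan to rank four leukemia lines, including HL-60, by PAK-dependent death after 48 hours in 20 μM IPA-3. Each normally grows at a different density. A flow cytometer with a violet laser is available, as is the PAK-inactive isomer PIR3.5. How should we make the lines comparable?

Scoring against a second treatment removes that treatment's effects along with the background. Like the metal and the film, PIR3.5 can drive the outcome itself, but it does so unevenly. It can far outkill IPA-3 in HL-60 while barely harming other lines, so subtraction would push HL-60 falsely down the ranking.

Validate it separately in every line, comparing vehicle with both compounds at 5, 10 and 20 μM. Rank against vehicle at one density. Because lines also accumulate IPA-3 unequally, read unstained cells after one hour at 450 nm, exciting at 405 nm. Subtract untreated fluorescence and divide by cell diameter cubed. Where PIR3.5 kills, leave the mechanism open, and require an unrelated inhibitor or depletion to reproduce the death before crediting PAK.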